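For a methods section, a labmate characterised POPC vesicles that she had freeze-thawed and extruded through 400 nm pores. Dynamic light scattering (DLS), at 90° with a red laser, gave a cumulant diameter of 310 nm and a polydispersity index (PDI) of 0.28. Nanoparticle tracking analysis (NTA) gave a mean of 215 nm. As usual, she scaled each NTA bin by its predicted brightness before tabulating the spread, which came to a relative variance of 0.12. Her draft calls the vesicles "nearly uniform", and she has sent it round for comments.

The brightness scaling should come out, and "nearly uniform" should go with it. The thin-shell weight is d⁴[sin(qd/2)/(qd/2)]², where d is diameter and q is the scattering vector. On her setup it has a maximum near 225 nm and a zero near 350 nm, so it probably trims away the very tails that make the sample broad. Relative variances treated this way commonly undershoot the PDI by around 40%, and sometimes by more than half. Nor can scaling supply vesicles that NTA never detected.

I suggest that she redo each replicate as follows.

1. Recover the size distribution from the tracks by iterative maximum likelihood. Give all bins the same initial weight, and finish when chi-squared between the recorded and predicted mean squared displacement histograms alters by less than 1%. Avoid track-by-track sizing, which tends to inflate the variance. A forced lognormal tends to cut the relative variance by a fifth to a third, so keep one only if its likelihood is comparable.
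2. Turn the unscaled counts into proportions, pᵢ = Nᵢ/ΣNᵢ.
3. Work out m = Σpᵢdᵢ and place it next to the cumulant diameter.
4. Work out RV = Σpᵢ(dᵢ − m)²/m² and place it next to the PDI.
5. Tabulate the replicates, identifying NTA as weighted by number and DLS by intensity, and describe uniformity using both RV and PDI.

RV may fall above or below the PDI, generally within 0.05 and now and then by 0.08. Her present NTA mean is about 30% under the DLS value, which needs no repair: with a PDI approaching 0.3, a shortfall of 25–40% can occur, and reweighting does not remove it. If the new figures disagree by more than these margins, she should measure monodisperse beads on both instruments and inspect the sample for aggregates.

The margins are rules of thumb from limited evidence and cannot establish the true width. On the data so far, the draft should describe the vesicles as polydisperse.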